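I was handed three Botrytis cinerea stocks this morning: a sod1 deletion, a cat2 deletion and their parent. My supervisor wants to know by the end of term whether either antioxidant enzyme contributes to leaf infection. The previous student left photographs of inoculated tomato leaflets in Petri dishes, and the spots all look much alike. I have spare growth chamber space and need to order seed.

Normally I would repeat the leaflet assay, but detached tomato can make an impaired detoxification mutant look healthy. I'll run attached bean, Nicotiana benthamiana and Arabidopsis beside it, normalise to the parent within each host and run, and test strain × host before pooling anything. Then I'll see whether Arabidopsis with impaired RBOHD activation helps the mutants more than the parent. Dividing mutant/parent on those plants by mutant/parent on normal plants should give more than one if so. Support for this panel is thin, so I'll pilot our cultivars.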